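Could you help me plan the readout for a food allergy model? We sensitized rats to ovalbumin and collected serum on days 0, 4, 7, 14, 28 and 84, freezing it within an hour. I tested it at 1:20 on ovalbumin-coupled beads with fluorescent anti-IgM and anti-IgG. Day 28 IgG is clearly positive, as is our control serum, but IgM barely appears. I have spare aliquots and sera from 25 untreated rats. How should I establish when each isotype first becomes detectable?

Most people would start by running more dilutions and taking the first day above the cutoff. That can uncover abundant IgG, but scarce IgM may stay invisible throughout. Promptly frozen serum retains active complement, which probably attaches to bead-bound antibodies and blocks the secondary. Signals can be roughly two- to tenfold too low, so weak samples read negative while your strong control still passes. The most useful change is to heat the serum and keep the dilution low.

1. Split early, peak, late and negative sera. Heat one aliquot of each, undiluted, at 56°C for 30 minutes. Longer or repeated heating may damage IgM.
2. Run both aliquots together at 1:20, 1:40, 1:80 and 1:160, reading IgM and IgG separately.
3. Divide heated by unheated median fluorescence. Suspect interference if the ratio clearly exceeds that of negatives, or if unheated signal climbs with dilution.
4. Calculate the mean plus three standard deviations of your 25 negatives for each isotype, treatment and dilution. Heating can raise these cutoffs, so borrowing unheated ones risks false positives.
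5. Select the dilution that best separates weak positives from negatives, starting with heated serum at 1:20. Process every time point identically.
6. Verify that heated signals decline steadily with dilution and that antigen-free beads remain near background.
7. To probe the cause, add about 4 units of guinea pig complement per 240 µL of diluted, heated sample. Signal should fall toward the unheated value. Reheating should restore IgG, although IgM may not return.

The evidence for these sizes comes from mice, and results elsewhere are mixed, so let your paired rat samples decide. Heating may also change epitope accessibility. Drop it if it damages the antibodies or fails to improve separation. Report each isotype's first positive day, describing earlier samples as not detected under these conditions.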